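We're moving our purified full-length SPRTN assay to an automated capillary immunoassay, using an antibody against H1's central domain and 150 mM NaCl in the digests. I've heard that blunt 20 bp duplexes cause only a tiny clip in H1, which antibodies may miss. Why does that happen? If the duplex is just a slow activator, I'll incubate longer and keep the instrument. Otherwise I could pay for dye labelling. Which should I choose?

The product is better understood than its cause. These duplexes activate SPRTN to release about 2 kDa from H1's dye-labelled C-terminus, its preferred end. Cleavage is slower than with an overhang duplex, but that does not explain the product's size or mean that waiting will give larger pieces. An antibody could miss the clip if the remainder travels with intact H1, which so far is only a possibility.

Choose the labelling, and use it to test your instrument. Put Cy5 on a C-terminal cysteine and clear away free dye. Digest for two hours with no DNA, your purified duplex, or a duplex with a 3-nucleotide overhang, including an inactive-enzyme control. Split each sample between the capillary and a peptide-retaining gel, trying Tris-Tricine first. Keep the front on and scan the entire lane before staining.

If both methods are negative for your duplex, call it inactive toward H1 here, unless the overhang fails too, in which case troubleshoot enzyme and gel. If the capillary detects the duplex's effect, keep the instrument. If only fluorescence does, move to fluorescence.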